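Peaks huddled in the middle of a nuclear magnetic resonance spectrum usually suggest an unfolded protein. Sometimes, though, the protein is folded and has clumped in the concentrated sample, leaving only its floppy parts visible.

In another assay, soap-like compounds reveal their binding to bacterial lipids by freeing a fluorescent dye. Past a certain dose the brightness can decline, probably as clusters capture the dye. Both signals can suffer from abundance.

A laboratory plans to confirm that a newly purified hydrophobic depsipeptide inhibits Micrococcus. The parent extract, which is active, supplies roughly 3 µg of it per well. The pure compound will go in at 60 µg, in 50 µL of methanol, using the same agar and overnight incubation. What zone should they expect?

They are greatly concentrating a greasy substance, which can weaken a response as well as strengthen it. Their zone, like those peaks or that glow, could dwindle, persuading them that they had purified the wrong molecule.

They cannot safely expect a larger zone, or even an equal one. A hydrophobic peptide's inhibition can top out around 5 µg and disappear by 50 µg. Here the cause is unknown, and each compound's limits must be measured. They should load 0.05, 0.5, 5, 50 and 100 µg from one stock in equal volumes, then bracket both ends of any activity with twofold steps before passing judgement on the molecule.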